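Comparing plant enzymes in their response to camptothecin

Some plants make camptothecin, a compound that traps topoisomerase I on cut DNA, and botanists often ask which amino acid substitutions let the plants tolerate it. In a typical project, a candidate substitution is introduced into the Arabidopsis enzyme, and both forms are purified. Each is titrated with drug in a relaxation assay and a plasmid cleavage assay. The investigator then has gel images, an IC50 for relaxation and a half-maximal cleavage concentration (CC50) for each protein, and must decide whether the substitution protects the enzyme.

Compare the maximum amount of drug-induced cleavage before calling the variant sensitive. CC50 is relative to each enzyme's own plateau, so a variant that breaks very little DNA can have a normal or even lower CC50. Its IC50 may also be normal, because a drug can block catalysis while trapping few complexes.

Match enzyme and DNA concentrations, confirm comparable drug-free activity, and titrate to saturation. Express nicked plasmid as a percentage of input DNA, without scaling curves to their own maxima. Fit

cleavage = baseline + A × c^h / (CC50^h + c^h),

where c is drug concentration, h is the Hill slope, and A is net maximal cleavage above that enzyme's own drug-free baseline. Calculate A(variant)/A(wild type), with uncertainty from replicates.

Sensitivity requires preserved plateau and potency. A markedly lower plateau or higher CC50 supports biochemical resistance. No cutoff is validated, so report losses below roughly fivefold as partial responses. Experience comes from a few bacterial enzymes, so check the call in otherwise identical plant cells where possible.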